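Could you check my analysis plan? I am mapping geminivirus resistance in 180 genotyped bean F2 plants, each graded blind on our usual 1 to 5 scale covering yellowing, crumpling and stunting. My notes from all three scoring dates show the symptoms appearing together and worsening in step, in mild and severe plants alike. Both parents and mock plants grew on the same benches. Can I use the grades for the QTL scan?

Yes, use the grades as they are. An overall grade misleads when one symptom responds to resistance while another persists and sets the score. That can happen when a single gene is moved into a susceptible background and supplies only part of the donor's protection. Your three symptoms move together across the severity range and at every date, so one number represents them well.

First confirm that the susceptible parent became diseased on every bench and that the mocks stayed healthy. Choose the main scoring date by disease progress in the susceptible parent, before looking at marker associations.

Next, check the genotypes for missing calls and distorted segregation. Run nonparametric interval mapping, which suits ordered grades, and set a 5% genome-wide threshold from 1,000 permutations. Report a support interval for each significant peak, and see whether the other dates agree.

Finally, plot the grades by genotype at the best marker, with the parents alongside. Intermediate heterozygotes would suggest that dosage matters. Then pick recombinants within the interval for fine mapping.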